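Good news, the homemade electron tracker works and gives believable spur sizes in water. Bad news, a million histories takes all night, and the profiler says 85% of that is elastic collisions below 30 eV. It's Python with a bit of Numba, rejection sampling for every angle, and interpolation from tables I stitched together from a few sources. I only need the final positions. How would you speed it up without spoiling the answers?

Stop tracking electrons once they fall below your lowest electronic excitation threshold, around 7 to 8 eV, and jump straight to a final position. Build the displacement distributions with your own tracker, using about 20 starting energies and 10,000 electrons each, then sample a distance and a random direction. Don't cut at 30 eV, because those electrons can still ionise.

Next, replace rejection sampling with inverse cumulative tables on a uniform log energy grid. Put the whole history loop inside Numba's njit, with prange across histories.

Compare the radial distributions, including their tails, against last night's run. Before building any tables, though, plot your cross sections across the joins. Missing vibrational losses or a gap in the inelastic data can leave electrons bouncing almost indefinitely, which could be much of your runtime. Any elastic tables taken from ice may scatter too weakly for liquid. Evidence is mixed, so check against both photoinjection and radiolysis distances, and switch to liquid-derived values with matching angular distributions if yours run long.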